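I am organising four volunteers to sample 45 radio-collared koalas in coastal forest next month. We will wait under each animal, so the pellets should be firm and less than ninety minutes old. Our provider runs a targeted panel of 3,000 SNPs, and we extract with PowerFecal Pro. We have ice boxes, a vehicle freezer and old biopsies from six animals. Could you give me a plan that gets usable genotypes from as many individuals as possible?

Have your volunteers shake every pellet in lysis buffer under the tree, and save only the liquid. The koala's cells are on the surface, which makes it tempting to freeze the pellet and shave it in the lab. Expect that route to lose more than half your panel. A fresh wash can come close to a biopsy and tends to be consistent between animals, so fewer individuals get dropped.

1. Issue tubes wide enough for a pellet to tumble, each holding 800 µL of CD1.
2. Rehearse with several pellets from the same few koalas, varying how long and how hard you shake. Choose a routine that genotypes well without fragmenting pellets, and teach it to all four people.
3. In the field, promptly cap one pellet in a tube and shake so that every side is washed. Leaving it to sit in buffer achieves little.
4. Take the pellet out with clean forceps. Hold the wash on ice and get it to −20°C as soon as you can.
5. Bring it back frozen and extract within a month.
6. Pipette it directly into the kit's first step. Heat for one hour at 65°C, vortex for seven minutes at maximum speed and complete the extraction. Elute in 100 µL and concentrate to 50 µL.
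7. Score each sample as uncalled loci divided by 3,000. Look at the mean, the worst samples and the share meeting your cutoff. DNA yield is a poor guide because it counts bacteria and eucalyptus too.
8. Look for wrong calls by comparing with the six biopsies and with second pellets.

If someone cannot wash, they can swab the fresh surface, though occasional swabs fail badly. They can also put the pellet in ethanol, after which you remove it, spin the liquid and extract the sediment.

The evidence covers only fresh pellets, humid conditions, one kit and immediate freezing. Run your own check before trusting old, dry or soft pellets, or unfrozen washes.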